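Thin fibres growing from a cultured piece of retina stain for βIII-tubulin, so stained area is used to measure axon regrowth. After a loss of blood supply, however, more glial support cells crawl out, and some stain too, inflating the estimate. A marker that serves in one tissue state can include strangers in another.

Consider a worked case.

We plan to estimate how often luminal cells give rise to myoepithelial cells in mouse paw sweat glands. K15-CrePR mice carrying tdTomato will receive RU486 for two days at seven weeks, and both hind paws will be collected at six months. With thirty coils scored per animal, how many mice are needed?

Sample size must wait, because K15 is being trusted as the tubulin stain was, with maturity as the altered state. Myoepithelial cells marked directly would correspond to the glia. They persist for months and would be scored as conversions, so more mice would only make an overestimate more precise.

K15 selectivity appears to decline as these glands mature, and even a two-day adult pulse can label both layers. Unlike glia, these intruders cannot be excluded by a final co-stain, since true converts would stain identically. Instead, give RU486 daily on postnatal days 5–9 and let the mice age. Results differ among laboratories, so stain a day-22 baseline for luminal K8 and myoepithelial p63, and compare an adult-induced pilot. Proceed if myoepithelial labelling after early induction is near zero. Then size the study to detect a rise above that baseline and above age-matched vehicle controls.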